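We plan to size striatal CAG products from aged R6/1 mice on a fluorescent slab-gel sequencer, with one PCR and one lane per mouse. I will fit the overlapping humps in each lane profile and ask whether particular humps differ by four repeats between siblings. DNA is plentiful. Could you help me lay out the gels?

Start with six to eight independent PCRs from one expanded extract, run and fitted alike. On capillaries, these peaks shift between reactions, and your gels might show similar shifts that mimic sibling differences. Whether amplification or measurement is responsible, this check captures the scatter. If humps recur with scatter well under four repeats, keep your layout. If not, three to five PCRs or more per mouse may help; report each hump's mean, standard deviation and frequency of appearance, or else give only group averages. Run that check gel before any sibling comparisons.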